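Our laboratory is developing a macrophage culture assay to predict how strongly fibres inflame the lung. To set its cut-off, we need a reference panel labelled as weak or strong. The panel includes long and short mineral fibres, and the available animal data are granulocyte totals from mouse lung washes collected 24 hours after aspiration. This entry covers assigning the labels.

1. Treat wash totals as provisional. Heavily congested lungs may release few cells, and a strong fibre labelled weak would distort the cut-off.
2. Fix unwashed lungs from matching mice at 24 hours, because retained cells remain visible there.
3. Grade infiltrates, early granulomas and wall thickening blind in all lobes, because injury is uneven.
4. Assign "weak" only when grades and totals are both low. Leave conflicting fibres unlabelled, since their rank is uncertain.
5. Record both results without adjustment, because how often and how far washes mislead is poorly established.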